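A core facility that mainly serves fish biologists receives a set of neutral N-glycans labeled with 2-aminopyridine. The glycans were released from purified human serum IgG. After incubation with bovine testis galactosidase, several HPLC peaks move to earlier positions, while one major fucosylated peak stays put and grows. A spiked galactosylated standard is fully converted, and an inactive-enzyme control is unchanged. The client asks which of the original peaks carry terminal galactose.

An unmoved peak is misleading when the sample can contain Galβ1-4Gal, as zebrafish eggs and embryos can. There, an extra galactose on Lewis x defeats both the bovine galactosidase and α1-3,4 fucosidase, even while ordinary controls succeed. These glycans, however, come from human IgG. Its well-characterized antennae carry galactose on GlcNAc, without that cap, and its fucose is on the core, where it does not obstruct galactose removal.

The digest can therefore be read in the usual way. The spiked standard represents the same kind of end as the sample, so its complete conversion is a suitable control. Score peaks that shift as galactosylated, and use the size of each shift, measured against a glucose ladder, to distinguish one galactose from two. Score the stationary peak as lacking terminal galactose. It grows because its galactosylated relatives are converted into it.

Calculate proportions from the undigested trace and report them. The enzyme also cleaves β1-3 linkages, so the β1-4 assignment rests on established IgG structures. No cap-specific enzyme validation or additional structural work is needed.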